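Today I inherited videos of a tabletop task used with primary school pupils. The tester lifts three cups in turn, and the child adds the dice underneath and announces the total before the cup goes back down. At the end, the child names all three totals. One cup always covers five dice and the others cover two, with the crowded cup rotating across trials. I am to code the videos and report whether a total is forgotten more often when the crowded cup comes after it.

My coding sheet needs a column for the dice under the recalled cup itself. Adding five dice takes several steps, and I should expect children to remember that total less well. It can never be followed by the crowded cup, so it always lands in my short-wait group, lowering that group's accuracy and disguising forgetting. Rotation does not help.

I will mark recall against the announced totals and split it by position, own dice count and whether the crowded cup follows. The first cup offers no delay comparison at equal dice count, and nothing follows the third. That leaves two-dice totals in the middle, with the crowded cup either before or after.

I can fit logit(correct) = child intercept + position category + b × own cup crowded + d × crowded cup follows, adding session for repeat visits, and see whether omitting b weakens d. However, d still contrasts earlier work with later work. Separating them requires new trials with each cup filled independently, giving zero to three crowded cups. Even then, I could not attribute the loss to time alone.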